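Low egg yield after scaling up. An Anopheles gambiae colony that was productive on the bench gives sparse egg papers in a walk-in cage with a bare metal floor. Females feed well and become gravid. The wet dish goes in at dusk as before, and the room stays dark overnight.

Inspect the floor for eggs. In darkness, females often lay on shiny metal, probably because it resembles water, so the dish understates production. Put the dish beside their resting shelter and shine a dim, cool lamp on it all night. Keep the normal room cycle, make sure the timer cannot cut the lamp's power, and limit spill onto the metal. No best brightness is known, so begin with the weakest light that singles out the dish. This fix rests on one facility's experience, so confirm it by comparing dish and floor eggs with and without the lamp.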